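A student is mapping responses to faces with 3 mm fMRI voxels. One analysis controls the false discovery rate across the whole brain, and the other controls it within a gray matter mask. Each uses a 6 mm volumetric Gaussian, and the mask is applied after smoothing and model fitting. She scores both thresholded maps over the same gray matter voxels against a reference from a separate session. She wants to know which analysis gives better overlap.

**Question 1. When can a mask make equally wide filters unfair to compare?**

This happens when the mask restricts which neighbors enter each average. The masked filter then pools fewer voxels, particularly when voxels approach cortical thickness, and it can win through lighter smoothing. One would then need unsmoothed maps and a Gaussian with equal noise reduction before crediting anatomy.

**Question 2. Does that apply to her analyses?**

It does not, because her mask enters after smoothing and fitting. Every scored voxel has the same weights, noise level and test statistic in both analyses. The mask changes only the set of tests being corrected, and therefore the significance cutoff. Narrowing one Gaussian would introduce a smoothing difference where none exists.

**Question 3. How should she proceed?**

She should make the ordinary paired comparison. For each participant and analysis, she calculates Dice = 2 × shared active voxels/(active voxels in the map + active voxels in the reference). She then reports the mean difference with a confidence interval and reads it as the effect of restricting the correction to gray matter.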